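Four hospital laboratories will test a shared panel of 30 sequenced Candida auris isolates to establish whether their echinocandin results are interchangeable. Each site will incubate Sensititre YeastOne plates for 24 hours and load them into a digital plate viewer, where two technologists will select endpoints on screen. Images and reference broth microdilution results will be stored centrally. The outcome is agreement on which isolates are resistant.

Endpoint selection. Readers will take the first purple or blue caspofungin well, disregarding pink wells above it. For entirely pink rows, they will enlarge the well bottoms and select the lowest concentration with about 50% less growth than the drug-free control, whatever its color. They will use a magnifying mirror if the image is unclear, log the endpoint type, and enter an off-scale MIC only when no well qualifies.

Rationale. The viewer displays the same metabolic dye seen at the bench. Inhibited FKS1 wild-type cells can turn it pink throughout the row, just as mutants do, so all four sites could agree on a false resistance call.

Classification. Anidulafungin and micafungin will be scored by color, since scoring their growth misses more resistance. Either MIC exceeding 0.25 mg/L will count as a suspected mutation. Caspofungin alone will never determine the category.

Verification. Growth reading is subjective and off-label, and both it and the screening threshold have limited support. Blinded readers will therefore record both endpoints, and we will tabulate errors in each direction against genotype and reference MICs.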